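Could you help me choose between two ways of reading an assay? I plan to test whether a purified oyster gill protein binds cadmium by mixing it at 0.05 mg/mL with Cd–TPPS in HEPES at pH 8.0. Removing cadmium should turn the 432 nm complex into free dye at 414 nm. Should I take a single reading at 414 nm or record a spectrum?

Record 400–450 nm, and start with 0.1% SDS in the mixture. Proteins can shift the reagent's peak, so a missing 414 nm signal in plain buffer doesn't exclude binding. SDS can suppress this shift, but evidence for the shift is thin. Scan cadmium-free TPPS with and without your protein, each with and without SDS. Trust a negative only if, in SDS, protein leaves that peak intact, the Cd–TPPS blank stays at 432 nm and a known binder reads positive. Since SDS may unfold your protein, confirm important results by isothermal titration calorimetry without dye or detergent.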